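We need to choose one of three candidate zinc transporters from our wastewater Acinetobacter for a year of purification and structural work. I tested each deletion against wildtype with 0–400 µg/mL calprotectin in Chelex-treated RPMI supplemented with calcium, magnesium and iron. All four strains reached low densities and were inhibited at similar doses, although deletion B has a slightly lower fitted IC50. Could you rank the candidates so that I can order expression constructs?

Hold the order, because these curves cannot yet support a ranking. Your medium has no added manganese, and calprotectin sequesters what little remains. All four strains may be stopping for that shared reason, which would hide even an important zinc transporter. B's lead could be noise.

Redo the full titration with MnCl₂ at 25 µM final and zinc still omitted, and base your choice on that series. Your highest dose can capture roughly 17 µM manganese, so zinc becomes the metal in short supply. This has not worked uniformly across laboratories, so check first that your wildtype tolerates the supplement and grows better under calprotectin with it.

Keep wells with neither metal, 25 µM zinc, and both metals as controls. After reviewing the raw traces, divide growth at 10–12 hours by each strain's zero-calprotectin value in the same medium. Rank the deletions by how reproducibly and how far they drop below wildtype with manganese alone, provided zinc closes the gap. Order constructs once the leader also shows TPEN sensitivity in rich medium that zinc and complementation each reverse.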